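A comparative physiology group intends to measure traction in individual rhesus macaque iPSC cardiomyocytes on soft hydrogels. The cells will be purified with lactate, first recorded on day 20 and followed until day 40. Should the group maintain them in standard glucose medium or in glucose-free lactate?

For each cell, final force = starting force × fraction of force preserved. For each culture, final count = starting count × fraction still measurable. An early pilot measures neither fraction, so it cannot rank final performance.

In comparable human cells on hydrogels, glucose can raise starting force yet lower both fractions. Laboratories' findings vary, so treat this as a possibility to test in macaque cells.

Split a batch between the media and measure all four terms through day 40. Continue lactate if it reproducibly preserves force and counts better. Otherwise, choose glucose.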